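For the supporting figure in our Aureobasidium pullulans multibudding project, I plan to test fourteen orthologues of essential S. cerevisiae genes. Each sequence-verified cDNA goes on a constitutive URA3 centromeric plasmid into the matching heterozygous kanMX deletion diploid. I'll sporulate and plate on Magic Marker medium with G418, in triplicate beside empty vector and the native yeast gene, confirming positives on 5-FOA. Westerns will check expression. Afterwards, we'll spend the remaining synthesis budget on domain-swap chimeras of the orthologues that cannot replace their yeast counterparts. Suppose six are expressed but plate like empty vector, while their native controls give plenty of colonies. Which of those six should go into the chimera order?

We want chimeras of proteins that cannot do the yeast protein's job, so we need to know what an empty plate establishes. The cDNAs are sequence-verified and the Westerns show protein, which disposes of faulty constructs and absent expression. Only some spores will inherit a centromeric plasmid, but the native controls suffer the same loss and still give plenty of colonies. Those controls also show that the strains sporulate and the selection works.

Now we take a spore carrying both the deletion and the orthologue. Before we can count it, it must mature, survive dormancy, germinate, resume polarised growth and then divide repeatedly. Only the last step is the vegetative function we mean to compare. An orthologue could sustain a dividing cell yet fail to get a spore started. Yeast protein inherited from the diploid may bridge that gap for some genes, but we cannot assume so for all six. The native control does not settle this, because the native protein is competent at every stage. Triplicates repeat the same bottleneck, and 5-FOA examines only the positives.

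That ambiguity matters because the negatives are what we are spending money on. We could end up mapping a germination requirement while interpreting it as divergence in budding or growth.

Fortunately, the native control plates supply a way around the spore: haploid deletion strains already growing on a URA3 plasmid. We can introduce each orthologue on a second plasmid with a free marker, such as natMX, and select for loss of the native copy on 5-FOA, beside empty vector and the native gene in that same backbone. This needs subcloning and a few weeks, with no new synthesis.

So none of the six should be ordered on the spore result alone. Results differ between labs on whether this plating misses real rescue, and many of the six may prove true failures, but the risk of a false negative is too real for the last of the budget. We shuffle all six and order chimeras only for those that still fail.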